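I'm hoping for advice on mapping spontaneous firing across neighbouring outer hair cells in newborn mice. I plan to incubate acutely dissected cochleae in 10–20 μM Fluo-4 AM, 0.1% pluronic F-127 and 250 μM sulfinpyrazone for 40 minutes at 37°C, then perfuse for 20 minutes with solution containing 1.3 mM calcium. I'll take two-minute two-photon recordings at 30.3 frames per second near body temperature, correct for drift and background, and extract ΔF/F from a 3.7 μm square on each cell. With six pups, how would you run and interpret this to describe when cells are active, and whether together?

Fluo-4 reports calcium, and newborn outer hair cells fire calcium-based action potentials, so their fast transients track firing well. Other calcium sources would have to dominate to mislead you, which is unlikely for brisk, cell-confined events. The dye blurs closely spaced spikes, but you only need active periods.

Go ahead, keeping age and cochlear position consistent. Centre each square away from supporting cells, exclude damaged cells with sustained brightness, and detect events against each cell's baseline noise. Report onset rasters, event rates and durations. Compare pairwise correlations with time-shifted traces and plot them against distance, treating the six pups as replicates. Correlation above that baseline means neighbours are active together.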